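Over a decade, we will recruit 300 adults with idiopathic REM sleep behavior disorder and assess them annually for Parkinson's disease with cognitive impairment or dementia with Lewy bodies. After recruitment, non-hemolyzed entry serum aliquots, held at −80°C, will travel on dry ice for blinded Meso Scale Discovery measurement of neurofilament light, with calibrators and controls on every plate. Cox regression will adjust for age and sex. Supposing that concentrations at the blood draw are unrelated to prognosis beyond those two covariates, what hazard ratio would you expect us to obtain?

If the concentration at the draw carries no prognostic information beyond age and sex, I can only get a systematic association if something between the draw and the readout adds an error that tracks outcome.

Neurofilament light assays were first established in cerebrospinal fluid, where the analyte is plentiful and there is little other protein. Serum has concentrations tens of times lower and a much heavier matrix, so I wonder whether the signal will be adequate. Sensitive electrochemiluminescence formats do work in serum, although low samples may be imprecise, depending on the kit. That imprecision would be unrelated to who later converts. It could weaken a real association, but it would not move a null one.

The method also assumes that the stored sample still represents the fresh one. Early recruits will have both the oldest aliquots and the most time to develop disease, so storage drift could conceivably link the measurement to conversion. However, neurofilament light is stable in frozen serum and tolerates a few thaws, and these aliquots stay at −80°C or on dry ice. Cox regression also compares people at the same time since entry, so longer follow-up alone creates no bias. I would need both substantial drift and a change in conversion hazard across recruitment years, and the first is unlikely here.

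The strongest natural link between this marker and conversion is age, which is already in the model, and the supposition excludes any further prognostic link at the draw.

I would therefore expect an adjusted hazard ratio of about 1.0, whether it is expressed per doubling or per standard deviation. The estimate will differ from 1 by sampling error. As a rough guide, 60 to 100 events would give a 95% interval of about 0.8 to 1.3 per standard deviation around a null estimate.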